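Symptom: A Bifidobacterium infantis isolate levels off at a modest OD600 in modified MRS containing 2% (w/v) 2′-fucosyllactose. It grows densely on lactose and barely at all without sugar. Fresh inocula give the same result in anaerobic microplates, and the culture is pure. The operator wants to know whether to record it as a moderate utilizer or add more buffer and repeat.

Action: Try less sugar first. Yield can fall as 2′-fullness of the medium with this sugar increases, and 2% may give little more than half the isolate's best OD.

Set up wells at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, with the same inoculum and medium strength throughout. Keep both controls and add a known utilizer. Read three biological replicates for about 72 hours, continuing past the first plateau. Plot final OD after blank subtraction, then confirm the highest point on another day.

Interpretation: A peak below 2% means the original assay understated growth by the fraction 1 − (OD at 2% / peak OD). Grade from the peak, reporting both ODs, their concentrations and any change of category. A curve that rises and stays flat is compatible with an acid or nutrient ceiling.

If yield falls, check pH before and after growth, assay remaining sugar, titrate lactose and test another supplier's material.

Caution: This behavior is thinly documented and unexplained. Rely on your isolate's own curve for both its optimum and the size of any loss.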